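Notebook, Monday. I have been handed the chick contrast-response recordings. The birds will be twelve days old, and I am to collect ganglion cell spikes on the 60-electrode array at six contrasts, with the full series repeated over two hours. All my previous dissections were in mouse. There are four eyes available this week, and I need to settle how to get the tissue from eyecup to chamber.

My habit would be a big notched square, but in a chick each corner is somewhere spreading depression might start. At a few millimetres a minute, that depolarisation would cross my whole sample in about a minute, and I could mistake the aftermath for poor contrast sensitivity. High magnesium during dissection will not reliably prevent it.

So the initial 4 mm dorsal slab is only my starting material. I will note where it wrinkles on the filter paper, free the retina, and take my final piece from a part that never folded. I am aiming for 2–3 mm with a continuously curved edge. If I must choose between size and excluding a fold, size loses. Orientation goes in this notebook as a sketch, and anything I pinch during transfer gets trimmed off smoothly.

A biopsy punch is tempting, but it is untried here and might crush the rim. Even hand rounding has no measured benefit, so I will check flash stability and trace any milky wave back to its source.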